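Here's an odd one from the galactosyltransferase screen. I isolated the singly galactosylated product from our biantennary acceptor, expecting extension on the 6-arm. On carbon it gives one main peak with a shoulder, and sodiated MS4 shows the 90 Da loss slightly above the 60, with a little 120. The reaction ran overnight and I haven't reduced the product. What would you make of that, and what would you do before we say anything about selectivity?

That could well be your 6-arm product. Provided your MS4 path isolates the galactosylated arm on the branching mannose, check which cleavage came last. A 6-linkage gives 60, 90 and 120 losses near 5:3.5:1 if the core GlcNAcs came off last, but near 4:6:1 if the 3-arm did. A 3-linkage call needs 90 at least five times each of the others. The shoulder could be the 3-arm isomer or simply an anomer.

1. Run both cleavage orders. If 60 leads with the core removed last, that supports the 6-arm, without excluding a minor isomer. If 90 leads both ways, suspect a mixture.

2. Reduce an aliquot and rerun it on carbon. Anomers collapse, while arm isomers usually separate. Keep the rest unreduced for MS4.

3. Compare retention and MS4 with both authentic isomers, as your instrument's ratios may differ. Quantify by peak area, since fragment ratios aren't mole ratios. Use NMR if they remain ambiguous.

4. Run a time course and measure the isomer ratio at about 10 to 20% conversion, tracking digalactosylated product too. Overnight incubation can obscure a preference, so base any selectivity claim on those early points.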